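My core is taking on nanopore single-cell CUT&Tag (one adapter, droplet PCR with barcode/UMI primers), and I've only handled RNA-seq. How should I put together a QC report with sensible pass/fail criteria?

Build the report around unique fragments per cell and signal specificity, with pass, warn and fail grades. The main change from RNA-seq is to deduplicate by barcode and both fragment ends, because droplet PCR can give one molecule several UMIs.

These are starting thresholds for abundant histone marks, to be recalibrated after several good runs:

- Aim for over 70% of reads with an assigned barcode and over 85% of trimmed reads mapping. Fail either below 50%.
- Look for a clear barcode rank knee and at least half the expected cells.
- Pass a median above 1,000 unique fragments per cell and fail below 200, provided the saturation curve has flattened. Transcription factors need lower limits.
- Pass over 50% of fragments in peaks and fail below 20%, using a fixed peak set and broad domains for H3K27me3.
- Warn above 5% mitochondrial reads or 10% conflicting end barcodes after splitting concatemers.
- Expect TSS enrichment above about 5 for H3K4me3, though long-read libraries can score lower. Don't apply this to repressive marks.

Include fragment lengths, a doublet estimate, pseudobulk tracks at known positive and negative loci, and the basecaller version. Also track how many dual-barcode reads have matching UMIs, allowing for sequencing errors. Expect most to match, probably because single-adapter strands fold back and copy their own tag, but set your own baseline. Keep matched, unmatched and single-barcode reads, and let matching tags correct each other. If matches are rare, check tag orientation and extraction first.

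Run a reference cell line with each batch, and compare it with public histone and ATAC profiles. Untargeted Tn5 cutting in open chromatin can otherwise look like excellent signal.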